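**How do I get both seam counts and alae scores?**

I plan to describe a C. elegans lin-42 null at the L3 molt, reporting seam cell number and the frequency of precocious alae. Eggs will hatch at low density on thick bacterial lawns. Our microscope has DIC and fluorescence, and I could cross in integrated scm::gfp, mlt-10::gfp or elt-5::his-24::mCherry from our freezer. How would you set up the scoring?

**Best answer**

Most people would warn you that starvation suppresses lin-42 phenotypes, but your sparse, well-fed plates take care of that.

I would think harder about putting a marker to work inside the cells whose natural behaviour you want to report. Living cells can respond to being labelled without looking sick. In Pseudomonas, for example, inducing a fluorescent label with arabinose can reduce secretion and spread within host cells, for unknown reasons, so normal bacteria look more like secretion mutants.

Your candidate markers are all active in the hypodermis, which builds the alae, and the wrong one would make a strong mutant look nearly normal. Essentially all unmarked lin-42 nulls reaching this molt have some alae. Expect almost none with scm::gfp, and only about a quarter with mlt-10::gfp, whereas the elt-5 reporter preserves the phenotype. You can't tell which is safe from its expression pattern, or from a normal count of 16 seam cells per side.

Start by scoring unmarked mutants under DIC as having absent, partial or complete alae. Then try elt-5 alongside them, comparing both the any-alae and complete-alae fractions by Fisher's exact test. About 20 animals each will expose gross suppression, so plate more than 80 each to allow for larval arrest. If the marker shifts either fraction, count cells in the marked strain and score alae in the unmarked one.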